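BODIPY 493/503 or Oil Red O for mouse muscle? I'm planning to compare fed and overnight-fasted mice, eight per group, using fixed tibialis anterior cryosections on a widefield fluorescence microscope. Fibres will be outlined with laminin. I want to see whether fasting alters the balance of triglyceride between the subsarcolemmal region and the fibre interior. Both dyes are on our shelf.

Best answer: A balance between two zones is especially sensitive to errors that affect them unequally. Extra signal in one zone or missed objects in the other will tilt it, and a uniform change can then resemble redistribution. Such images can still look clean and reproduce beautifully.

With Oil Red O, the extra signal may come from lipids in the surface membrane, and the missed objects may be droplets lost in background. You could underestimate the interior's response and decide that fasting acts mainly beneath the sarcolemma.

I'd use BODIPY. In human muscle, Oil Red O makes storage look more peripheral, and can confine to the edge a depletion that BODIPY shows throughout. That is grounds for suspicion in mice, which you can test by trying both dyes on a few adjacent sections and comparing the peripheral share. For the experiment itself, mount fed and fasted tissue together, give it 20 minutes in BODIPY in the dark, and image within a day. Keep thresholds uniform, try both 2 and 5 µm bands, and test the region-by-feeding interaction.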